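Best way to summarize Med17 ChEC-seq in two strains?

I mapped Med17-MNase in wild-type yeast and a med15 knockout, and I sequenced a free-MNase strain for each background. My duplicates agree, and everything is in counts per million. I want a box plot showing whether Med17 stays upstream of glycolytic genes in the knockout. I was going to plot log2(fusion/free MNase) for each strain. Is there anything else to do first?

Best answer: Find out whether your denominator moved. A knockout can alter free-MNase expression or its access to chromatin, and counts per million won't necessarily remove that. If control signal doubles, unchanged Med17 looks halved.

Blot for the fusion and free MNase in both backgrounds, and superimpose the scaled control tracks. If levels or tracks differ, take your reference from the fusion library itself. For each gene, sum the 500 bp upstream of the transcription start, minding strand (U), and the 500 bp centered on the transcription end (T). Average your duplicates and plot log2(U/T) for each strain. Gene ends work because they are nucleosome-depleted, should lack Mediator, and went through the same digestion.

Give free MNase its own boxes, calculated identically, and don't divide by them or subtract them. They should be low and alike, with wild-type Med17 clearly higher. If they move as far as Med17 does, you can't credit binding.

Skip this approach if your protein binds gene ends or the knockout selectively changes their accessibility. Validation is limited, so confirm important differences by ChIP.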